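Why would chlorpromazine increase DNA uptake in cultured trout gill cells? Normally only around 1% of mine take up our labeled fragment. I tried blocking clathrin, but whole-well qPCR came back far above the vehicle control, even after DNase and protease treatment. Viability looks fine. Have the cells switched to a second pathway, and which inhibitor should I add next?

Suspect membrane damage first. With 1% competent cells, making another 5% leaky adds five times your control signal at equal DNA loads, while viability still looks fine. Digestion does not reliably remove that DNA.

Include an impermeant dye during exposure, and lower the dose until the newly leaky fraction, weighted by relative probe brightness, is far below 1%. Otherwise, change drugs, since which ones cause damage varies by cell type. This check is reasoned rather than validated, so see whether dye and extra DNA coincide. For now, clathrin remains untested.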